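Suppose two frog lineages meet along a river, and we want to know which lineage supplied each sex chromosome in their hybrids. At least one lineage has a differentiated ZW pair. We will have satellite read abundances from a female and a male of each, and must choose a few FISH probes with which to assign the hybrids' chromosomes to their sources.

Assigning origin requires recognizable parental chromosomes, so consider what the reads say about them. Let z and w be a family's copy numbers on Z and W, and Af and Am its autosomal totals in the sequenced female and male. For similar genome sizes, the female/male ratio is

R ≈ (Af + z + w)/(Am + 2z),

so

R − 1 ≈ [(w − z) + (Af − Am)]/(Am + 2z).

Position appears nowhere, so equal clusters on opposite arms contribute no bias. Large shared autosomal totals push R toward 1 even when w greatly exceeds z. Finally, Af − Am enters exactly as w − z does, allowing an autosomal polymorphism to rank first. The algebra is general, although real examples amount to about one family per failure in one frog. R remains useful when copies lie mostly on W.

Only mapping separates these terms. In each lineage, take the highest-ratio family and two or three abundant families near 1, considering the most abundant too. Hybridize them to several frogs per sex from both lineages, including those sequenced, and compare signal position and strength. An arm difference in one lineage can be absent in its relative. Assign origin in hybrids only from patterns that are consistent within each parental lineage and differ between them.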